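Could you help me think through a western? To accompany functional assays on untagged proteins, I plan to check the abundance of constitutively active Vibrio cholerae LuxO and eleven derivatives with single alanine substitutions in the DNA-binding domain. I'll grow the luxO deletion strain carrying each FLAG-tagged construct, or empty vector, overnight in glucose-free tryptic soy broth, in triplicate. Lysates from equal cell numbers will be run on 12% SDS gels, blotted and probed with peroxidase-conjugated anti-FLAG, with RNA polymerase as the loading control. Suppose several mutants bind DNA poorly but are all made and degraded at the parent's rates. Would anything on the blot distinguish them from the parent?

I start from what a denaturing blot reports, which is the amount and apparent size of a protein. Abundance is set by synthesis and removal, so matching rates in similarly grown cultures should give matching amounts. DNA binding is lost in SDS, and whole-cell lysates recover bound and free LuxO alike. An alanine substitution changes a roughly 50 kDa protein by about 0.1 kDa at most. Changing a charged residue occasionally nudges mobility, but that would say nothing about binding.

I do wonder about feedback, since LuxO can repress its own expression, both directly and through the Qrr RNAs. With native regulatory sequences, poor binders could therefore accumulate. But that works by increasing synthesis, which your supposition holds equal, so it cannot separate them here.

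Could FLAG make these proteins unrepresentative of the untagged ones? A tag can alter activity, but you are measuring activity without it, and every protein on the blot carries the same tag. To mislead you, it would have to change the abundance of particular mutants relative to the parent, and I see no specific reason to expect that.

So I expect nothing on the blot to distinguish the poor binders. They should give bands at essentially the parent's position and intensity, normalised to RNA polymerase, with no corresponding band in the empty-vector lane. That is a useful result, because it argues that their functional defects are not due to a shortage of protein, although showing that binding is the defective step takes a binding assay.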